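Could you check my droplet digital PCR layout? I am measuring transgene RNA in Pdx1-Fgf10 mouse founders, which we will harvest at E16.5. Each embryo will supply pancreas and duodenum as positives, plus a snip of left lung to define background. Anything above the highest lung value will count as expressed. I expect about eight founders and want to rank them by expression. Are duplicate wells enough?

Change the background sample before worrying about duplicates. Lung is an expected expression site for this construct. It has weak, brief PDX1 expression early on, and FGF10 seems to hold those cells in a progenitor state with the promoter still running. Roughly half of founders can be expected to have malformed lungs. Your cutoff could thus be set by real transcript and erase true positives.

First, define background with matching organs from nontransgenic littermates. Use a transgene-specific assay, treat the RNA with DNase, and include wells without reverse transcriptase to reveal integrated DNA.

Next, widen the panel. Include lung and stomach, then consult receptor patterns and knockout phenotypes for other FGF10-responsive foregut derivatives. Look for faint PDX1 in their wild-type buds, around E12.5 for lung. Silence at E16.5 does not qualify any of them as a blank.

Keep your prenatal harvest, since severe lung defects kill around birth. Save the candidate organs from every founder, and photograph any oversized lobes or widely spaced branch tips.

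Most importantly, give each of the five lobes its own tube. The abnormality can occupy one lobe, which your left-sided snip could miss entirely. Outwardly normal lobes remain test samples, as they may have encountered FGF10 earlier.

Reserve tissue from each lobe for in situ hybridization at several depths. Producing cells may form small clusters that fall outside the RNA portion, and staining for a secreted protein cannot locate its source. On adjacent sections, co-stain FGF10 and PDX1 to look for a retained early population. That explanation is still an inference, and the promoter fragment might also lack repressor elements.

Finally, tally affected founders, since repeated lung involvement argues against integration accidents. Your chance of seeing any is 1 − (1 − p)^n, above 99% for eight at p = 0.5. That p is a loose estimate for visible defects, and your PCR-positive fraction may differ.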